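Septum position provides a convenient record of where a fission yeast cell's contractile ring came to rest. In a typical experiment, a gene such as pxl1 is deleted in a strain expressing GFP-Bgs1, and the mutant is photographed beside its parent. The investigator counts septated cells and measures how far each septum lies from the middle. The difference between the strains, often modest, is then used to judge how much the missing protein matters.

A modest difference in this background probably underestimates Pxl1's role. GFP-Bgs1 partially corrects sliding and septation defects in pxl1Δ, whereas the parent has little to correct. Score both genotypes with and without the fusion using Calcofluor White, and take the effect size from the untagged pair. Subtract that difference in defect frequency from the tagged pair's difference; a negative result indicates suppression. The fusion reportedly helps an rng2 mutant as well, but evidence is limited, so check each construct and mutant. When only tagged pxl1Δ data exist, name the background and report a contribution that is probably larger than measured.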